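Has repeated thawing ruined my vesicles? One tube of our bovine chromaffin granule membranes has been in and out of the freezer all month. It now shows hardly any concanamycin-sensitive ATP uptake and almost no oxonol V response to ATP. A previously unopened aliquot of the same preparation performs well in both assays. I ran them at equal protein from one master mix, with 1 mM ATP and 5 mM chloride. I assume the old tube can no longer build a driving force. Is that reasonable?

That is the sensible reading. Blaming the driving force goes wrong when chloride exceeds the optimum for the ATP concentration, as can happen after lowering ATP in an unchanged buffer. Transport then drops while much of the oxonol signal persists. Your aliquots shared one master mix, however, with chloride appropriate for 1 mM ATP, and the good aliquot shows that the mix works. A chloride titration is unnecessary.

Confirm the damage by repeating the paired oxonol measurement. Record a baseline, add ATP, wait for a plateau, and then add a protonophore such as FCCP. The part of the signal that reverses reflects the potential. If it is again missing in the old tube, discard that tube and freeze future preparations in single-use portions.

If you want to know what failed, measure concanamycin-sensitive ATP hydrolysis. Continued hydrolysis without a potential points toward leaky membranes, whereas lost hydrolysis points toward a damaged pump. The transporter could have suffered too, but the missing potential is enough to account for poor uptake.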